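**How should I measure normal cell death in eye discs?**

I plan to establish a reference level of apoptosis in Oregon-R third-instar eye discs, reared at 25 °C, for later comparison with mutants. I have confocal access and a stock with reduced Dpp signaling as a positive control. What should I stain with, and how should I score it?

**Best answer**

Your control is a much easier target than your sample. A detector can respond well to a large, provoked signal and still miss a small, natural one.

Here, anti-cleaved Caspase-3 could light up the Dpp discs while leaving Oregon-R nearly blank, and you might adopt a reference that is too low. Induced death shows that staining worked, but doesn't establish sensitivity to baseline death.

Start with anti-cleaved Dcp-1 at 1:200, which can reveal dying progenitors just ahead of the morphogenetic furrow that Caspase-3 misses. Locate the furrow with phalloidin, project your stacks, and score the fraction of positive pixels in the eye field anterior to it, using fixed settings and one threshold.

Some labs get almost no Dcp-1 signal in normal discs, for unknown reasons, so check your own. If they are blank, report that little apoptosis was detected with that marker, without claiming that none occurs.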